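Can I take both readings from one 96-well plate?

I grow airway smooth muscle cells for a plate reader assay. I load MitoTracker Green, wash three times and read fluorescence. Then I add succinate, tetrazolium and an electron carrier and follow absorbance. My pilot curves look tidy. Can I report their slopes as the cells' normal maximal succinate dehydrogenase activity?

Those slopes are probably underestimates. Routine MitoTracker Green loading can suppress this activity despite washes and an electron carrier, and changing the instrument does not change what happened to the cells. There is no established correction, so repeat the assay in unstained wells, subtracting succinate-free slopes. Include stained wells to measure your bias, as the evidence covers few conditions. For population averages, simply keep dye and activity wells separate. For paired readings, use matrix-targeted GFP and verify activity against unlabelled wells. Measure mitochondrial volume by imaging, because total GFP brightness also reflects transduction.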